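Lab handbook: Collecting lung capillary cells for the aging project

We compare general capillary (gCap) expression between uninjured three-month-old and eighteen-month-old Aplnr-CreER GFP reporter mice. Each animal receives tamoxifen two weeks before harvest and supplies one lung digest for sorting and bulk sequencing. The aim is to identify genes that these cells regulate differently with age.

1. Record live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ events as "gCap-enriched." Expect around one labeled cell in 25 to occupy an artery or vein, sometimes a large one. This tissue estimate may omit the finest branches, and purity after sorting is unknown.
2. Pilot an additional CD157⁻ Kit-high gate, using fluorescence-minus-one controls. Otherwise, an age difference in vessel carryover could pass for gene regulation. CD157 targets venous cells and Kit favors gCap cells, but both stains need validation.
3. Assay Gja5, Amigo2 and Slc6a2 in parent, kept and discarded cells, tightening until depletion plateaus or cells become scarce. These markers provide independent evidence, whereas rerunning cells on the sorter only confirms the gates.
4. Never approve a sample on Gpihbp1 or Npr3, because labeled venules carry both.
5. In old mice, check several venous markers and age-matched sections. Aged gCap cells can raise Slc6a2 and Vwf themselves, so those two cannot prove contamination.
6. If the fractions will not separate, keep the "enriched" description or switch to single-cell profiling, which distinguishes vessel types computationally.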